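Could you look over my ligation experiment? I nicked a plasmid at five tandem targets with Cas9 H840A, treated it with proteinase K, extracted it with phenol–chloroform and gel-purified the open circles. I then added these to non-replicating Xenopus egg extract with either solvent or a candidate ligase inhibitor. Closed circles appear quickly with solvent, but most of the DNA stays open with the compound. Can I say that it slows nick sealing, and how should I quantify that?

Yes, that is the natural reading. Tandem Cas9 targets are a concern when the nickase enters the extract on the DNA, as it does in fork collapse assays. There, a cluster can suppress repair synthesis, probably because the enzyme stays bound and gets in the way. Your protease treatment and extraction removed Cas9 beforehand, and the solvent reaction shows that these nicks can be sealed. Keep the substrate and run an ordinary time course.

1. Split one DNA preparation between compound and solvent reactions, using the same extract and final solvent concentration.
2. Sample at zero and at closely spaced early times, because extract seals nicks quickly.
3. Deproteinize the samples and separate open from closed circles on an agarose gel containing ethidium bromide.
4. Calculate closed/(closed + open) for each lane, preferably from a probed blot, and check that total DNA is not falling.
5. Repeat with independent extracts and several doses.

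A circle closes only when its last nick is sealed, so report the rate of complete plasmid closure.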